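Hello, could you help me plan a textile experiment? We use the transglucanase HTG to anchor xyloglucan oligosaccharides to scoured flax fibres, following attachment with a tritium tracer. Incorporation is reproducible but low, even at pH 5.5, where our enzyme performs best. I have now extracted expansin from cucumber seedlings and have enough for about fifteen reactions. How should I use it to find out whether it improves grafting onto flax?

Spread twelve of those reactions across pH 4.5, 5.5, 6.0 and 6.8, three at each, alongside matching expansin-free controls and inactivated-enzyme blanks. Keep incorporation linear, and compare blank-corrected rates by both ratio and subtraction at every pH.

Spending everything at 5.5 could hide a real benefit. The bacterial expansin EXLX1 can leave HTG essentially unaffected at that optimum, while helping most around 4.5 and moderately at 6–6.8. Whether cucumber expansin on flax behaves similarly is uncertain, so save your remaining three reactions to confirm whichever pH responds best.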